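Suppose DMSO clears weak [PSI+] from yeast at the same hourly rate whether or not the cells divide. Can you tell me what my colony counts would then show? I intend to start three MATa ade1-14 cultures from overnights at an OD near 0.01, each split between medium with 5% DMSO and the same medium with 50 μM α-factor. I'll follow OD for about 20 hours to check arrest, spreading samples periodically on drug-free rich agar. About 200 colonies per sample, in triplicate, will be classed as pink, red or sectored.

You would see the proportion of cured colonies rise along roughly the same time course in both halves of each culture. Both would start almost entirely pink and yield progressively more red colonies, even though one goes through several doublings while the other stays arrested. Sectored colonies may appear in either, for example when a cell reaches the plate with so few prion seeds that only some descendants inherit them.

With a constant loss rate k, the fraction still carrying the prion after t hours is about exp(−kt) of its starting value. Division increases the number of cells but leaves that fraction alone, provided cured and uncured cells grow similarly. The dividing cultures will therefore need increasing dilution to give 200 colonies. If curing required division, as it does with guanidine, the arrested samples would stay almost entirely pink.

Could α-factor be contributing red colonies of its own? To matter, it would have to eliminate the prion from a sizeable share of cells within 20 hours. It acts through the mating pathway to hold cells in G1, and there is no good reason to expect that to clear Sup35 aggregates. Arrested cells also cannot dilute their seeds into daughters, and the pheromone is effectively removed on plating, days before you score colour. It is unlikely to affect the comparison.

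Expect some rise in OD during arrest, because shmooing cells keep enlarging. The arrested curve should nevertheless fall well below the dividing one, with little increase in colony-forming units per ml.

Plot the red and sectored percentages against hours in DMSO. With about 600 colonies per point, the counting standard error is at most roughly two percentage points, so the two curves should overlap to within a few points plus the variation between cultures.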